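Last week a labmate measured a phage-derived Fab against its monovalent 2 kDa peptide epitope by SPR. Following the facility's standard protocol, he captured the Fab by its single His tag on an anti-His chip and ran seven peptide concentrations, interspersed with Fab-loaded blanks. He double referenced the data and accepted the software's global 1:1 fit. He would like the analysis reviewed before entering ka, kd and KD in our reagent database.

His analysis is sound only if Fab left the chip equally fast in sample and blank cycles. Antigen binding can apparently cause extra release, especially at high concentrations, and blanks without antigen cannot correct it. Since SPR follows mass, a 1% loss of 50 kDa Fab cancels around 25% of this peptide's maximum response. Forcing decay to zero would then tend to overestimate kd, while the early plateau would distort ka. I recommend these steps.

1. View the subtracted curves without the fitted lines. Look for association that peaks and sags, or dissociation that ends below baseline, worsening with concentration. Rule out binding to the reference channel. If neither feature is present, keep the global fit.
2. Otherwise, export the curves and separate the phases. Retain each association only up to its plateau, discarding the downturn.
3. Fit each retained segment to R = Req × (1 − exp(−kobs × t)).
4. Fit kobs = ka × C + intercept, with C in molar units, to obtain ka.
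5. Fit dissociation to R = A × exp(−kd × t) + offset, with time zero at injection end. Let the offset go negative, because lost Fab lowers the baseline.
6. Calculate KD = kd/ka.
7. If the rates are unresolvably fast, fit plateau responses before any sag to Req = Rmax × C/(KD + C), and enter KD alone.

He should verify that kobs is linear in C, that the intercept is compatible with kd, and that kd does not climb with concentration. He should also move the windows and omit the highest concentration. The mechanism is unproven and the workaround has no independent validation, so unstable estimates or curved residuals warrant repeating with biotin capture.

The entry should list all exclusions, the antibody format and the capture method. Format and capture can each shift affinity severalfold, so anyone planning to use the full-length antibody should measure that format.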